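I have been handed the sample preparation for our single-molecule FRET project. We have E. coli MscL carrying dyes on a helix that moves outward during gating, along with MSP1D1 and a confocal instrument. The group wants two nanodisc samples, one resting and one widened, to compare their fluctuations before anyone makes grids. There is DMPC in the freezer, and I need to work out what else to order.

If I rushed, I would label DMPC discs "widened" because that lipid makes thin bilayers, and probably end up comparing two closed samples. Inside a scaffold, it is long, high-melting DSPC that favors flattened MscL. I'll order that, plus DOPC for the resting sample. I'll mix at room temperature and remove detergent at 4 °C, staying well under DSPC's 55 °C transition. The mechanism is unsettled, so before any imaging I'll check that independent DSPC preparations shift toward lower FRET than DOPC. Even then, I can claim only expansion, not full opening.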